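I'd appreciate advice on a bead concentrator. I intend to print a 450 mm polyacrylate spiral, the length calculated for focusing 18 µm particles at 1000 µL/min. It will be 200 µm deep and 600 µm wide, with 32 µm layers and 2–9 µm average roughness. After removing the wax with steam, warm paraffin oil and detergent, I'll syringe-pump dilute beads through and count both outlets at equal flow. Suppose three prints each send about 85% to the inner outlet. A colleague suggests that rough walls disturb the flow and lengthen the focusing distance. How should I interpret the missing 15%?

Let's follow the beads from the syringe. Some may settle there or stick to tubing or leftover wax, but those never reach either count. Since we compare the two outlets, the 15% are beads that really left by the outer one. Losses would distort that ratio only if they favoured one side, and comparing the outlet total with the feed would reveal any large loss.

Inside the spiral, we have a mean speed of about 0.14 m/s and a Reynolds number near 40, which is firmly laminar. Could roughness still scatter the beads? It amounts to 1–5% of the depth, and at this Reynolds number its disturbances fade over distances comparable to the bumps' size and spacing. Focused beads ride tens of micrometres from the walls, so we would need much larger ridges or wax lumps to displace them repeatedly. The 32 µm layers may alter the cross-section slightly, but roughness is unlikely to be the main cause.

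Now let's look at the calculated length. Assuming 18 µm beads, the diameter is 0.09 of the depth and 0.06 of the hydraulic diameter, close to the usual focusing threshold of about 0.07. The formula gives an approximate migration distance, without promising complete capture. Lift rises steeply with diameter, so smaller beads and those starting in unfavourable positions lag behind, and Dean circulation can carry them into the outer half even with smooth walls.

We should therefore read the 15% as ordinary incomplete focusing in a working concentrator. Equal flows would give 50% without focusing, so 85% means about 1.7-fold concentration out of a possible twofold. Agreement across three prints argues against chance defects, but cannot implicate roughness. To improve capture, we would vary the flow rate, check whether the escaping beads are smaller, and then try a longer or shallower spiral.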